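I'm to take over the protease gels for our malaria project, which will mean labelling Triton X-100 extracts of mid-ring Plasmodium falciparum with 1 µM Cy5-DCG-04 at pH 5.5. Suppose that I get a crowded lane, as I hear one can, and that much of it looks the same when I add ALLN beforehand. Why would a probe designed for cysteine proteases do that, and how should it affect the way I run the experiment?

I should expect that pattern. The ordinary probe is an ethyl ester, and in this kind of extract it attaches to a number of proteins, with active cysteine proteases making up only a few. ALLN blocks those few and leaves the others fluorescent. If the probe is first exposed to dilute NaOH, the labelling becomes noticeably more specific.

As for why, the ester group is my leading suspect. Base hydrolyses an ester to the free acid, and losing that group would account for the cleaner lane. But base could also destroy a reactive impurity in the stock, and the gel would look cleaner then too. So the ester explanation is likely, though unproven, and that is how I'll write it up. My procedure doesn't depend on the answer, since the treatment helps either way.

First, I'll put 1 µl of the 1 mM DMSO stock into 8 µl of water and add 1 µl of 100 mM NaOH. That makes 100 µM probe in 10 mM NaOH and 10% DMSO, and it needs a full hour.

Halfway through that hour, I'll split the extract and add ALLN to 10 µM in the control, so that it gets its 30 min. The other portion gets solvent.

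Then both get treated probe at 1 in 100, for a final 1 µM, and 1 h at room temperature and pH 5.5. I'll load the same amount of protein from each on one SDS-PAGE gel and scan the Cy5 channel.

On my first gel I'll also run the untreated ester, with and without ALLN, to see that our batch keeps its inhibitor-sensitive bands after treatment while the others weaken. I can't assume that every stray band will go. My routine will therefore be base-treated probe with an ALLN lane every time, and I'll record a protease only where ALLN takes the band away.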